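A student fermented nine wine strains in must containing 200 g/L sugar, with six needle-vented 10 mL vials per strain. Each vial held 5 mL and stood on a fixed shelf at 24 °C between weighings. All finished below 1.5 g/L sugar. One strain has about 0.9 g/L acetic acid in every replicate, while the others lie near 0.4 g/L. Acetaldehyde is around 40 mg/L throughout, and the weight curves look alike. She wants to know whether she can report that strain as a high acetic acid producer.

A vial's result combines the strain's behaviour, the vessel's influence and random error. Attributing it to the strain requires the other two to be under control.

They become troublesome when such vials are shaken, probably because oxygen dissolves faster. Replicates spread out, acetic acid tends to decline in 5 mL, and in 3 mL both acetic acid and acetaldehyde climb far above normal wine values. Mean CO2 curves can meanwhile coincide with those of larger shaken cultures.

Her vials held 5 mL on a fixed shelf, which is the most repeatable of those arrangements. No agitation occurred, so the ordinary comparison applies.

1. Fermenting sugar releases gas through the needle. CO2 released in g/L is therefore the mass lost in grams divided by 0.005 L.
2. Each gram of sugar is expected to yield 0.482 g of CO2. Her must should give 96.4 g/L, or about 0.48 g per vial.
3. End products are comparable only at the same stage. Every vial is dry, so that requirement is met.
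4. Replicates share a strain, so their spread estimates error. She should calculate 100 × SD/mean for each strain, expecting under about 3% for total CO2 loss. Vial performance is not consistent across laboratories, and this routine step checks her own.
5. Averaging six independent vials divides the error variance by six. The difference between two strain means thus has standard error √(s₁²/6 + s₂²/6), where s₁ and s₂ are their standard deviations.
6. Nine strains create many possible comparisons. She should use one-way analysis of variance with Tukey intervals, or Games–Howell intervals if the spreads differ.

If the intervals around the gap of about 0.5 g/L exclude zero, she can report the strain as a high producer in this must. The similar weight curves are no contradiction, because so little carbon goes into acetic acid. The fermentations need no redesign.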